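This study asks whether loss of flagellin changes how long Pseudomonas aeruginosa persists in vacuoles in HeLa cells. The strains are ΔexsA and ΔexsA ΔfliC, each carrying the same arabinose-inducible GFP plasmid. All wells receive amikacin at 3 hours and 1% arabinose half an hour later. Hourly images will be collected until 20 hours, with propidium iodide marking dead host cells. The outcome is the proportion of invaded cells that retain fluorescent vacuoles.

Both strains lack ExsA, so neither expresses the type III secretion system. A shared inducible label becomes a concern when a comparison includes a secreting strain, because arabinose induction can reduce its secretion and cytoplasmic spread, making it resemble a null mutant. Here there is no such secretion to reduce. We will therefore retain the common label and identical induction. We will score invaded cells that exclude propidium iodide, calculate vacuole retention over time, and compare the strains directly, treating independent infections as the replicates.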